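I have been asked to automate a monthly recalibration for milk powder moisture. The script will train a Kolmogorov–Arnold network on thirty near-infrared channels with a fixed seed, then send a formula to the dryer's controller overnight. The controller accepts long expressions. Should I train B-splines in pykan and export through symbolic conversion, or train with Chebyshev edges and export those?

The first route puts a second round of decisions between the trained model and the thing delivered. Wherever software must pick among close competitors and then fit the winner, a difference in the last digit may grow into a different answer. Seeding controls random draws, but need not control that.

In pykan, those decisions assign an elementary function and constants to every edge. Amplified rounding is only the probable explanation, but the behaviour is known: identical runs can agree on network score to six decimals and still print either near-identical formulas or useless ones. My script could log a healthy network while sending the dryer a bad copy. Individual channels are also where converted formulas tend to copy worst.

To defend that route, I would need about ten seeds, with six runs each for at least three, and every formula scored against its network. One well-behaved seed would not vouch for another.

I'll use Chebyshev edges, because the network is then already a formula and the unstable conversion disappears. The expression may be longer, which the controller allows. I'll check accuracy by cross-validation against power and Gaussian radial bases, and set the seed before initialising weights. Inputs will be scaled to [−1, 1] using training ranges, with outside values clipped and flagged. Before each upload, the script will save the formula and compute its R² against the network's validation predictions, which should exceed 0.999.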